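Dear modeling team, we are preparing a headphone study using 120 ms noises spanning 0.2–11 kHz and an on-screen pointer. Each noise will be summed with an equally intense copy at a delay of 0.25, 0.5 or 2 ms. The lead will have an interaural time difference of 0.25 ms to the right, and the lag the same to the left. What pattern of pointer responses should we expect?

Changing the delay between identical waveforms changes where they cancel as well as when they arrive. A cue can thus look steady within one band while going from unanimous to contested across the spectrum, and a forecast based on that band will miss the transition.

In your series, levels around 600 Hz favor the left at every delay, and long-term phase offers no preference. Those measures would predict left throughout, and you might mistake a real reversal for a programming fault.

Expect mostly left at 0.25 ms, and mostly right at 0.5 and 2 ms. At the shortest delay, which equals the interaural time difference, the left ear is never weaker at any frequency, so the lag wins. At the others, the level advantage switches between ears across frequency and the lead wins. The overlap helps it, probably because listeners sample timing mainly as within-band envelopes rise.

To estimate that timing bias, pass each ear's summed signal through gammatone filters spanning 0.2–1.5 kHz and extract Hilbert envelopes and phases. Standardize each envelope's slope over the overlap to get z, calculate 1/(1+exp(−z)), and multiply the two ears' weights. Accumulate weighted histograms of instantaneous interaural time difference across bands and about 100 noise tokens. At the two longer delays they should lean right, but calibrate against listeners before converting that shift into pointer positions.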